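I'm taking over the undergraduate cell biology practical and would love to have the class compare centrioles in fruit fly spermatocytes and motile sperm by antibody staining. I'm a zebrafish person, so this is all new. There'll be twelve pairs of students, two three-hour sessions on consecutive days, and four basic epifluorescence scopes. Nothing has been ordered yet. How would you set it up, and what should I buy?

I'd have students stain testis squashes with the seminal vesicles attached, and frame the practical around how centrioles change as sperm mature. Spermatocytes have large, V-shaped centriole pairs, but mature sperm lose most standard centriole markers, so a blank sperm neck is an expected result.

I'd order the following:

- Get Ana1-GFP or GFP-PACT flies from a stock center or fly lab for bright spermatocyte centrioles, plus wild type. Ask about Poc1B-GFP too, since it persists in sperm.
- Buy rabbit anti-GFP and mouse anti-acetylated tubulin (6-11B-1) for tails. If transgenics are impractical, anti-gamma-tubulin (GTU-88) shows spermatocyte centrosomes in wild type.
- Choose Alexa Fluor 488 anti-rabbit and 555 or 568 anti-mouse, after checking your filters. Buy them as chicken IgY or alpaca VHH nanobodies that recognize your primaries' subclasses. The usual goat and donkey IgGs often label the mature sperm neck by themselves, making a lost marker appear to persist.
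- Stock up on poly-L-lysine slides, coverslips, fine forceps, PAP pens, PBS, methanol, Triton, BSA and DAPI mountant. You'll also need fly food, liquid nitrogen, dissecting scopes and ideally 60x to 100x oil objectives.

On day one, each pair dissects three to five males in PBS, tears open the testes and vesicles on a slide, and squashes gently under a coverslip. Staff freeze the slides, flick off the coverslips and fix in methanol at −20°C for 10 minutes. Students rehydrate, block for 30 minutes in PBS with 3% BSA and 0.1% Triton, and leave primaries on overnight at 4°C in a humid box, starting at 1:500.

On day two, do three five-minute washes, an hour in secondaries at 1:500, and three more washes before mounting. That leaves three 25-minute microscope shifts of four pairs. During the incubation, they can watch live sperm swimming by phase contrast.

Share out no-primary and wild-type controls, so nobody mistakes a nonspecific dot at the sperm neck for a retained marker. Get the flies six to eight weeks ahead, and keep males away from females for three days before class to fill the vesicles. Run it all once yourself and save your best slides, because first dissections often fail. Check your controls on mature sperm, since spermatocytes can look misleadingly clean. The rabbit primary might stick too, in which case try a fluorescent anti-GFP nanobody.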